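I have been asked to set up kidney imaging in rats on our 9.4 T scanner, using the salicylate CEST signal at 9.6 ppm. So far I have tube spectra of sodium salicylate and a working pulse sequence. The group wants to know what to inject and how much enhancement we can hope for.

Most people would inject sodium salicylate and call its signal the maximum. I should also try intravenous aspirin DL-lysine. Although silent until hydrolyzed, it converts within minutes, so delivery may outweigh activation. In mouse kidneys, it can enhance faster and roughly three times as strongly, with both agents peaking at 30–40 minutes. That evidence is thin and may not transfer to rats. After confirming tolerability, I will give equimolar doses, scan for 70 minutes, and choose by the rise above baseline in 1 − Mz/M0, where Mz/M0 is saturated over unsaturated signal.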